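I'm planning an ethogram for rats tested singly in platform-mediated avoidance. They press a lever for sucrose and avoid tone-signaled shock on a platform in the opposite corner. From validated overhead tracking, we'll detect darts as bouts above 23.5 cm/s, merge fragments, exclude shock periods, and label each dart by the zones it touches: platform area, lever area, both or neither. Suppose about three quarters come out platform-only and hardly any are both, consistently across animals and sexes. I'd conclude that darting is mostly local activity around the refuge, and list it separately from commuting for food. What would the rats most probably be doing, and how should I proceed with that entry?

The proposed reading treats a detected dart as a whole journey, but the detector keeps only the portion above 23.5 cm/s. A rat leaving the lever starts from rest, turns and accelerates, so it may be outside the lever area before the bout begins. If it stays fast until reaching the platform area, a complete crossing is labeled platform-only. A rat that springs off the platform and slows before the lever receives the same label.

The categories therefore face unequal requirements. A label of both demands high speed at each end of a short trip, whereas platform-only needs a single burst near a sizable target that invites hopping on and off. Scarcity of the both label is expected even when commuting is common.

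Tracking error is an unlikely explanation given the validation, and excluding shock periods removes immediate shock reactions. Merging fragments repairs brief dips in speed but does not recover slow beginnings and endings. Consistency across animals and sexes does not settle the matter either, because all share the same geometry and threshold. Truly local darting remains possible, although the task gives rats a strong reason to shuttle between food and safety and little reason to sprint around the refuge.

Most probably, then, these rats are traveling between lever and platform, and the darts are the fast segments of those trips. That is a moderately confident inference which the existing tracks can test. Extend each dart backward and forward to the nearest sustained pauses and relabel it by origin and destination, then check a random sample against video with several seconds on either side. Hold off on a separate refuge entry, describe darts provisionally as fast locomotion, and reserve the local category for those whose full paths begin and end at the platform without a lever visit.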